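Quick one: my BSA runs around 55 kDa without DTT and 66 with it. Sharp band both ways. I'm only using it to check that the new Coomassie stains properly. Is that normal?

Yes, that's normal. BSA has 17 internal disulfide bonds that keep it partly compact even in SDS, so without DTT it moves faster and typically appears around 55 kDa. Reducing them lets the chain extend and run at the expected 66 kDa.

Sharp bands on a clear background mean your Coomassie is working, so go ahead and use it. If you also want to check its sensitivity, run a twofold dilution series of reduced BSA from 1 µg down. Standard R-250 should show roughly 50 to 100 ng, and colloidal G-250 around 10 to 20 ng.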